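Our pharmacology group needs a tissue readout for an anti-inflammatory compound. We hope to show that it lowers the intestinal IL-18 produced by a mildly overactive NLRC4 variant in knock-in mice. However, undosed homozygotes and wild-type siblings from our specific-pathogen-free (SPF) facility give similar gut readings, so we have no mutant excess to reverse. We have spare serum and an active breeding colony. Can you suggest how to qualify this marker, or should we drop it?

Most of the IL-18 in a normal mouse gut depends on its commensals. Both of your genotypes receive that stimulus, so the variant's contribution may be buried, and a fall after dosing could simply reflect suppression of the ordinary microbial response. In germ-free animals, the wild-type signal is close to absent while the variant's can survive. That could give you a usable window.

Qualify the marker before dosing anything.

1. Run IL-18 on your spare serum. A mutant excess can appear there despite colonization and would support the investment.
2. Commission transfer of heterozygous embryos into germ-free recipients, budgeting several months with breeding.
3. Mate the resulting heterozygotes. House their homozygous and wild-type pups in isolators until collection, with culture and 16S PCR to document sterility.
4. Enroll each genotype under both germ-free and SPF conditions, balanced for age and sex. Use pilot variance to choose numbers.
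5. Take serum, then flush, weigh and snap-freeze whole ileum and colon. Epithelial preparations may leave you with only detectable precursor.
6. Measure all samples together per unit of protein. Blot one animal per lane to separate the 24 kDa precursor from the 18 kDa product.
7. For each segment, calculate (mutant − wild type) germ-free minus (mutant − wild type) SPF, with a confidence interval. This interaction tests whether colonization conceals the excess.

Adopt the germ-free readout only if wild-type IL-18 drops sharply and mutants show a stronger cleaved band. These checks matter because the approach rests on a single homozygous line. Your variant might instead need microbial ligands, which is another reason to keep the SPF arms.

Antibiotics would cost less, but depletion is incomplete and unvalidated for this purpose. Stimulating the mice may just raise both genotypes together. Finally, extra cleavage would give you a candidate marker without establishing caspase-1 dependence or a disease for the compound to treat.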